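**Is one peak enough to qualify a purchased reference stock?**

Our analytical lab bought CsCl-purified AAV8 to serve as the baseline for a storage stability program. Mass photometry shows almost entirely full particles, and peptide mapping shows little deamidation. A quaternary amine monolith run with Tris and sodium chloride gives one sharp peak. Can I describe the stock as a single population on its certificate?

**Best answer:** Signing now could certify a mixture as uniform, and a variant discovered later might be wrongly blamed on storage. Some full capsids carry the negatively charged VP1-unique region (VP1u) on the outside. They have normal mass and density and only slightly more deamidation, so your other assays cannot exclude them. In magnesium-free eluents, they also mostly coelute with ordinary full capsids.

Repeat the analysis with **10 mM MgCl₂ throughout the gradient**. Do not substitute 2 mM, which remains unproven for AAV8. The rest of eluent A is 20 mM Tris-HCl at pH 9.0, 1% sucrose, and 0.001% poloxamer 188, while B additionally contains 1 M NaCl. Dilute the sample freshly in A without magnesium, elute to around 250 mM NaCl, and look behind the main peak.

Neutralize any late fraction promptly, then check that it returns at the same conductivity on reinjection. Probe intact particles with a VP1u antibody, using capsids heated at 60°C for 15 minutes as the positive control. Report that fraction's share of genomes. Measure transduction before calling it less potent, since the evidence for that is tentative.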